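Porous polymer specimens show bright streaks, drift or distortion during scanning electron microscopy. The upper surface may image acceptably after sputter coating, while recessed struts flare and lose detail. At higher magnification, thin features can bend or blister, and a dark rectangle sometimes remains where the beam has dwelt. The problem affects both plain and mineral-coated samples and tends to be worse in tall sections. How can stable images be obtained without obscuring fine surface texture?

The streaks and flare are mainly charging, because sputtered metal doesn't reach recessed struts well. Bending and blistering indicate beam damage, so improve the grounding and reduce the dose together.

1. Cut sections 1 to 2 mm thick and dry them thoroughly. Fracturing under liquid nitrogen helps preserve the pores.
2. Run carbon or silver paint from the stub to the top edge, and let it dry fully.
3. Apply about 5 nm of platinum or iridium in total, with rotation and at several tilts. Both are finer grained than gold.
4. Start at 2 kV and 10 to 50 pA, using fast scans with frame averaging and drift correction.
5. Focus on a neighbouring area, then capture a fresh field.

To identify what remains, scan one patch, zoom out, and revisit it after a few minutes with the beam blanked. A rectangle that fades suggests charging, so adjust the voltage in small steps. A persistent dark one usually means hydrocarbon contamination, which longer pumping and less adhesive will reduce. Any change in shape calls for a lower current or shorter dwell.

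If recesses still flare, try backscattered electron imaging or low vacuum at around 30 to 60 Pa, accepting some loss of fine detail.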